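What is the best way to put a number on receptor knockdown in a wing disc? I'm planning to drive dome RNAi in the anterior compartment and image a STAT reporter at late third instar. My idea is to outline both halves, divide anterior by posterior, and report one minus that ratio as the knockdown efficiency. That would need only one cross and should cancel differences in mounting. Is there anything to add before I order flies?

Best answer: The two intensities in such a disc arise from linked changes. JAK/STAT normally restricts expression of its own ligand, Unpaired. When you knock down dome anteriorly, upd mRNA rises and fails to resolve into its five hinge spots. Posterior cells can still respond, so their signalling climbs above normal, enough to lower the notum marker mirror and produce ectopic wing tissue. Your numerator falls while your denominator rises. The ratio exaggerates the knockdown and conceals the posterior response.

Here is how to set it up.

1. Add a driver-only cross carrying the same 10xSTAT-GFP reporter, and raise it in parallel. This is the change that matters most.
2. Dissect both genotypes at late third instar, stain for Nubbin and a compartment marker, and image at identical settings.
3. Subtract background. Divide each experimental anterior value by the control anterior mean, and each posterior value by the control posterior mean. One minus the anterior result is your fractional loss of reporter signal.
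4. Inspect the posterior. If it is brighter than in controls or has ectopic Nubbin, reject it as a baseline. If it matches, you can use it for that driver and stage. If you can't make this check, stay with the separate controls.
5. To inhibit anteriorly without ectopic wing, replace RNAi with truncated Dome, UAS-domeΔCYT, driven by ci-gal4 at 25 °C. It is considered milder, so confirm that anterior GFP falls. Expect a roughly normal compartment size but a smaller anterior hinge.
6. If you need the RNAi, coexpress truncated Dome to prevent the ectopic tissue. Choose a hairpin against the deleted intracellular region, such as VDRC 106071, so that the transgene is spared.

Order the flies for the control cross with the rest, and report two values per genotype, each compartment relative to its counterpart in driver-only discs.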